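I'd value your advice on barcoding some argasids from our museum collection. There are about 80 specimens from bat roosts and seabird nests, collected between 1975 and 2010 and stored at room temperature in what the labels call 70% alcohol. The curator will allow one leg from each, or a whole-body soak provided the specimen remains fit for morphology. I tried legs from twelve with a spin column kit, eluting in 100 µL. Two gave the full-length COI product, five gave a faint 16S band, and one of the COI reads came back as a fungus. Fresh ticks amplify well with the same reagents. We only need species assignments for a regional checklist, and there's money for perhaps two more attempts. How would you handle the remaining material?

I'd switch to whole-body soaks and short amplicons, with mitochondrial 16S as the main marker because argasid reference coverage is good. Your results suggest scarce, fragmented DNA, which lets contaminants win with universal COI primers.

Sort by morphology, host and locality first, then spend one attempt on about twelve specimens spanning the dates. Photograph them, rinse off the alcohol, and soak overnight in lysis buffer with proteinase K at 56°C before washing and returning them to ethanol. Show the curator one treated specimen before continuing. Use low-elution-volume columns with carrier RNA, eluting in 25 µL.

Choose published tick primers giving roughly 150 to 250 bp, checked against your likely genera. Run 40 cycles with hot-start polymerase, 2 to 4 µL of template and BSA at 0.4 mg/mL. Include your existing extracts and extraction blanks, work away from fresh ticks, and try a tenfold dilution for blood-filled specimens, which can inhibit PCR. Sequence both strands. Those five faint 16S products may already be readable, too.

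If the pilot works, use the second attempt for the rest. If it mostly fails, spend it on shallow shotgun sequencing of one or two specimens per morphological group, which copes with much shorter fragments. Some bat and seabird argasids lack reliable references, so report weak matches to species group and lean on morphology, especially of larvae.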